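At 1% oxygen, natural killer cells in mixed blood cultures make less interferon than controls on day three, but more on day seven. Probably the controls divide and lose output. What I take from this reading is that a reference group changes too, so waiting can erase or invert a real difference.

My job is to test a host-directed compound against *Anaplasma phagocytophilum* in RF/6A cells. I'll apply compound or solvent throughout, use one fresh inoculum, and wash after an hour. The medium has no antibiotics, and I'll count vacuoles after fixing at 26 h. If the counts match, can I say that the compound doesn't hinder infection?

I would be trusting a single late comparison, by which time a declining control could have hidden an effect. My solvent wells resemble those oxygenated cultures. Their vacuoles start releasing progeny at about 18 h, losing primaries and gaining secondaries, until the count is roughly fourfold low. If the compound reduced infection but also slowed release, the arms could meet, and I'd discard something useful.

So matching counts wouldn't settle it. I needn't move my readout earlier, as the immunologists do, because release can be blocked. I'll add 105 µM chloramphenicol to both arms at 16 h, keep it on, and fix at 24–26 h. I'll compare counts once I've confirmed that the vacuoles stayed full.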